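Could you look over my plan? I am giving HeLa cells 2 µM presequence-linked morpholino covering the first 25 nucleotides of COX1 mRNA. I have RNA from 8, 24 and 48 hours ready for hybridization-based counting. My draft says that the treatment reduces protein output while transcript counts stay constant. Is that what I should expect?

Expect COX1 mRNA to fall early and sharply, even without cleavage. Normalize counts to both nuclear and untargeted mitochondrial transcripts, and confirm silencing by labeling new proteins under emetine. Add an internal-site morpholino, which should spare translation and RNA. Isolated mitochondria also show no loss, so stay with cells.

Blocked translation is the suspected cause, but ribosome inhibitors inexplicably lower, raise or preserve this mRNA in different labs. Check the response in your HeLa cells before rewriting, and measure any other target separately, because transcripts vary.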